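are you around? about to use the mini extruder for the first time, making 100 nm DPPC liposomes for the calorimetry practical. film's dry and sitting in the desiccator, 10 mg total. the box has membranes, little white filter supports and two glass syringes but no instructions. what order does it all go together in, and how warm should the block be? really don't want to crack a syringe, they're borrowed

Aim for 55 to 60 °C on the block, comfortably above DPPC's 41 °C transition. First hydrate the film in 1 ml of buffer at that temperature for 30 to 60 minutes, vortexing occasionally. That gives 10 mg/ml (13.6 mM). Five freeze-thaw cycles in a plastic tube will make it easier to push.

Assuming it's the Avanti type, stand the two white Teflon inserts with their O-rings up. Wet four filter supports and lay two inside each O-ring. Put one insert into the metal casing, O-ring up, and lay one 0.1 µm membrane over it. The membrane is the thin shiny disc, not the blue paper spacer. Lower the second insert on top, O-ring down, without twisting. Put the Teflon bearing in the retainer nut and screw it on finger-tight.

Pass plain buffer through a few times to check for leaks and wet the dead space, then discard it. Load the lipid into one syringe (in batches if they're the 250 µl size), insert it, and put the empty one opposite with its plunger fully in. Seat everything in the block and wait ten minutes, because forcing cool DPPC through is the easiest way to break a syringe. Push slowly with your thumb, straight along the barrel, letting the other plunger move freely. Do 11 to 21 passes, always an odd number so you finish on the clean side. It should turn from milky to translucent.

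If it fights you, stop and warm it longer, then change the membrane if that doesn't help. A sudden loss of resistance usually means a torn membrane. Afterwards, pull the syringes straight out and let them cool before rinsing with water, then alcohol.

Save a little unextruded suspension if the practical is DSC. It gives a sharp peak near 41 °C and a pretransition around 35 °C, a nice comparison with the broader peak from your liposomes.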